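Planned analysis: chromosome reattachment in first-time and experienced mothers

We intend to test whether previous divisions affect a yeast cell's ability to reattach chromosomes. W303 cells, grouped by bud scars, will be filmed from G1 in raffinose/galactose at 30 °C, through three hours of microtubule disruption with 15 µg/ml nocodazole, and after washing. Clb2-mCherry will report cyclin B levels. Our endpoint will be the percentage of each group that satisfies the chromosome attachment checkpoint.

Clb2 loss cannot define this endpoint. After this treatment, a majority of W303 cells that eliminate Clb2 begin with the checkpoint protein Mad2 still in foci, normally indicating unattached chromosomes.

We will image Mad2-GFP simultaneously, flagging cells whose spot intensity at degradation onset exceeds 1.1 times their early G1 maximum. Since stray spots might contribute, we will check drug-free controls and nearby cutoffs.

Extra Mad2 and the APC-A mutant curb missegregation, but we will omit them because both delay exit and APC-A often prevents nuclear division. Only unflagged, fully degrading cells will count as recovered.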